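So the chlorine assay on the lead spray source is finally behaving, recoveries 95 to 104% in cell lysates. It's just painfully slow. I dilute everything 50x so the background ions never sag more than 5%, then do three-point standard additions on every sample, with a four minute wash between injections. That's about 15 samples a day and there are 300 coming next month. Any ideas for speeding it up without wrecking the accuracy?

Drop the standard additions on every sample. At 50x dilution with under 5% sag, you have probably already removed the suppression they correct for. Calibrate in pooled lysate at the same dilution and inject each sample once, which should get you to roughly 45 a day including QCs, or about seven working days.

Check this first with data you already have by recalculating old samples from their unspiked injections and a common slope for each day. If the addition slopes agree within about 5%, switch. Run a QC every ten injections, spike one sample in twenty, and keep full additions for anything that fails its spike.

Your 5% sag limit is probably stricter than lead needs. Phosphate depletes the reagent ions more than the chlorine signal, likely because the resulting PbH₂PO₄⁺ still ionizes HCl. That is uncertain in lysates, so spike samples that sag further, and relax the limit as far as recoveries hold.

Next, trim the wash. Inject a blank after your highest standard with washes of one, two and three minutes, and take the shortest that leaves carryover below about 20% of your lowest standard. Keep the dilution, since it costs no instrument time and is what makes the simpler calibration work.

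If slopes differ between lysate types, make a pool for each. If they differ from sample to sample, use a single addition that roughly doubles or triples the signal, which still about halves the work. Correct drift from the QCs, since normalizing to the lead reagent ion can overestimate chlorine when matrix causes the sag.

Ask now for blank lysate and a single lot of lysis buffer, ideally chloride-free, for all 300.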